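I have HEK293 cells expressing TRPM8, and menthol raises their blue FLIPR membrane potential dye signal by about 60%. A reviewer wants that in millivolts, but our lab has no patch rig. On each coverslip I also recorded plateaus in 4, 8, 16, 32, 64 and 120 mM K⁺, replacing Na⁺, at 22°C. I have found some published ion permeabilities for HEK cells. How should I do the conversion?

Fit the dye's apparent charge, z, from your K⁺ steps, and compare it with −0.7 before converting anything. Using background-subtracted signals and the 4 mM baseline as F0, regress ln(F/F0) on ln(K/4) for 16–120 mM only. Allow an intercept and check linearity. If K⁺ dominates the potential, this Nernst slope equals |z|.

- At about 0.6–0.7, use ΔV = (25.4 mV/|z|) × ln(1.6), which puts menthol's effect at roughly 17–20 mV.
- Well below 0.6, your cells may depolarise less than Nernst predicts, inflating the answer twofold or more. HEK cells are not always K⁺-dominated, so have a collaborator verify such a calibration electrically before using it.
- At 1 or more, suspect a compressed voltage axis and an answer that is too small.

Leave the published permeabilities aside. If they overstate your cells' Na⁺ and Cl⁻ terms, the Goldman-Hodgkin-Katz equation produces exactly that compression, however tidy the curve. A Nernst fit can come within about 10% of voltage clamp, although direct evidence is limited. Perforated-patch clamp during imaging would test it in your cells.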